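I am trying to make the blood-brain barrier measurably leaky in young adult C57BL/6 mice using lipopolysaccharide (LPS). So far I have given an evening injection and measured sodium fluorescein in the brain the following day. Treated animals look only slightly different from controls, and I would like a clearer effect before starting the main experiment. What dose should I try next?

Try a smaller dose twice. Give 2 mg/kg intraperitoneally one hour after lights-off, repeat it the following evening, and assay fluorescein 24 hours after that second injection. Expect reproducible leak and hardly any deaths. Escalating a single injection may offer no usable window, because leak is slight around 3 mg/kg and mice can die by 5 mg/kg. The evidence is modest and not consistent between laboratories, so make sure a small group survives and clearly exceeds time-matched vehicle controls before you scale up.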